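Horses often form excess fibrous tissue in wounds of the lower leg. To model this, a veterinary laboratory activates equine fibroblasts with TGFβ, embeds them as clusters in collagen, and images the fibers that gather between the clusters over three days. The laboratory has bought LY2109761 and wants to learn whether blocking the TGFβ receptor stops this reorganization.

Most people would first try one generous dose and confirm SMAD suppression and survival. Both checks can pass while the drug itself drives remodeling. In human dermal fibroblasts, LY2109761 suppresses remodeling near 2 µM but induces it through MEK–ERK at 20 µM, even without TGFβ. Horse cells may differ, so measure remodeling across threefold dilutions from 20 to 0.25 µM, with and without TGFβ, keeping DMSO equal. Drug-only gels that exceed vehicle reveal stimulation. Judge the receptor's role at the lowest dose that silences SMAD and suppresses remodeling.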